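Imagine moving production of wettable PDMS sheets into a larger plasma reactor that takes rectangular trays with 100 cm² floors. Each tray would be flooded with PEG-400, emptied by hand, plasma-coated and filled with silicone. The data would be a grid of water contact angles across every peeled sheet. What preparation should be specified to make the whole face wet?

Each angle arises from a transfer: plasma builds a skin on the liquid, and the cured silicone carries it away. Without a complete skin, the face can read near 115°, like ordinary PDMS. In small dishes, that happens when briefly drained PEG-400 exceeds about 50 μm, so anticipate it in trays emptied by hand.

Working backward, the specification needs a shallow, vacuum-drained layer. Since mass equals density times area times depth, a 30 μm limit gives 1.123 g/cm³ × 100 cm² × 0.003 cm, or about 0.34 g.

Activate and weigh the tray, add PEG, and drain it under vacuum for an hour, inverted at about 35°. Continue if it exceeds that mass. Meeting the weight by other means may fall short, since it is unresolved whether the benefit lies in floor support or in removing gas or water. Then deposit about 200 nm of ethylene plasma polymer between argon treatments.

Is success guaranteed? No. The procedure works in 54 mm dishes but isn't established for other vessels or reactors. Prepare one tray this way, look for a closed, matte skin, and scale up once its sheet wets across the grid.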